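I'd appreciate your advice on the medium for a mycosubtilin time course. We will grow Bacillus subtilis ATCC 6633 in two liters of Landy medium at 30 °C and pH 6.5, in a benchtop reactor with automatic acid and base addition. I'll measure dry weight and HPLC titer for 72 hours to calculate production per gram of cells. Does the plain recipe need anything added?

The plain recipe will do. Buffer choice matters when this strain grows in Landy shake flasks, where 100 mM MES inhibits production and gives about a sixth of the mycosubtilin obtained with MOPS. Your reactor holds pH by titration, so it needs neither buffer.

Calibrate the probe, set the controller to 6.5, and connect 3 M potassium hydroxide and 3 M sulfuric acid. This is a workable way to produce mycosubtilin at constant pH, though it hasn't been shown to outyield buffered flasks. Go ahead with unbuffered Landy medium and sample as planned.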